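When you stage follicular helper T (Tfh) cells in the draining lymph nodes of influenza-infected mice, antigen-specific PD-1^hi CXCR5^hi CD4+ cells are already present at days 6–7, before germinal centers (GCs) exist. Their Bcl6 reporter signal is well above that of naive cells, similar to that of intermediate PD-1+ CXCR5+ cells, and far below that of the same high gate once GCs are fully formed. Calling everything in that gate GC-Tfh therefore dates these cells too early and lumps different stages together.

A possible explanation is that dendritic cells induce intermediate Bcl6 and B cells later drive it higher.

Ordinary PD-1/CXCR5 gating still selects the Bcl6-highest population in established influenza responses, around days 14–21. It also suffices for reporting gate frequencies without claiming GC location or maturity.

Results on the early mismatch differ between labs, and it is not established for other infections, immunizations, tissues or species. Check it in your own model shortly before GCs form and at their peak, around days 6–7 and day 14 in influenza.

1. Establish whether GCs exist. One way is to count GC B cells and image GL7+ IgD-negative areas.
2. Divide antigen-specific CD44^hi CD4+ cells into CXCR5-negative, intermediate and high gates, keeping boundaries and instrument settings matched across time points.
3. Stain for Bcl6 with an antibody and record mean fluorescence intensity (MFI), including naive cells as a reference. Percent positive can hide differences in level.
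4. Calculate (high-gate MFI − naive MFI) / (intermediate-gate MFI − naive MFI). A value near 1 means the high gate has only intermediate Bcl6. There is no validated cutoff for GC-Tfh cells, and the denominator can change, so report raw MFIs too.

If the high gate fills only once GCs exist, keep ordinary gating. If early high-gate cells already have about as much Bcl6 as those at the GC peak, rely on GC B cell counts and imaging. If they carry only intermediate Bcl6, stage them by Bcl6 intensity together with GC evidence. Before you call any early PD-1^hi CXCR5^hi population GC-Tfh, confirm that GCs have formed.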